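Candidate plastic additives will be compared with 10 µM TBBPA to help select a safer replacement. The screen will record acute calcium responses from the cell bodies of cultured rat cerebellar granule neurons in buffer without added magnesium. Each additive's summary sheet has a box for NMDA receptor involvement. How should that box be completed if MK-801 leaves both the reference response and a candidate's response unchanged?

1. Leave the box open initially. At this dose, somatic imaging misses TBBPA's NMDA receptor-dependent influx, so candidates need checking too.
2. Run several concentrations, since detection can depend on dose.
3. Wherever imaging is negative, measure ⁴⁵Ca accumulation over ten minutes, with and without 0.5 µM MK-801, to capture entry.
4. Subtract the corresponding vehicle or blocker-only counts, because MK-801 itself lowers resting uptake by about half.
5. Enter "influx missed by imaging" if MK-801 reduces the corrected uptake, or "none detectable" if it reduces neither measurement.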